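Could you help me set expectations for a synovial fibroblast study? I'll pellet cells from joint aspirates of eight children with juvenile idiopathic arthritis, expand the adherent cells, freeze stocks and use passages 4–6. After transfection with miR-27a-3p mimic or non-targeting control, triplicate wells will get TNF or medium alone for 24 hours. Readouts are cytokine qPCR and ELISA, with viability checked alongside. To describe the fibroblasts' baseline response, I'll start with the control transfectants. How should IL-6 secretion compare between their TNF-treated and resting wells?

TNF activates NF-κB and MAP kinase signalling in synovial fibroblasts, and IL-6 is one of their main products, so I ask how this experiment could mislead despite good viability and well-behaved controls.

The step those checks cannot see is cell identity. Joint aspirates contain many monocytes and macrophages, which adhere and can make IL-6. However, they barely divide in ordinary culture and detach poorly with trypsin, while fibroblasts multiply at every passage. After expansion, freezing and four to six passages, I would expect roughly a percent or less to remain. To explain the result, those few cells would have to outproduce a whole monolayer of fibroblasts, which are themselves strong IL-6 producers under TNF. That is implausible, although CD14 or CD45 staining alongside CD90 would document purity.

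I also wonder whether transfection could raise resting IL-6 without reducing viability. It might do so modestly, but it would need to nearly saturate production to conceal the TNF response, which is unlikely with a short control RNA at ordinary doses.

I expect the TNF-treated control transfectants to secrete clearly more IL-6 than their resting counterparts at 24 hours, as a rough estimate severalfold to tens of times more. Resting wells should contain lower but probably measurable amounts, and the direction should be consistent across children even though absolute levels vary. You can reasonably call this the fibroblasts' response, and the TNF supernatants will probably need diluting to fit the ELISA range.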